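A fly physiologist would naturally assume that arrested larvae which moult when fed cholesterol had been short of it. Yet extra raw material can coax one moult from a generally feeble hormone pathway, probably through leftover enzyme activity. Following the larvae further exposes the incomplete rescue.

Likewise, a geneticist may pass a mutant as normal because the actin cones that separate its sperm move properly. Cones can move without sealing each sperm in membrane, however. Both observers mistake progress for completion.

**Exercise**

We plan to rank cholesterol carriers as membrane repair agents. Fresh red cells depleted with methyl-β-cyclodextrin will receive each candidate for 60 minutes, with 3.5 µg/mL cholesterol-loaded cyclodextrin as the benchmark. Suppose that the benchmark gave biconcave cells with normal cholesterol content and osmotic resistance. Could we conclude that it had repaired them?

**Solution**

These criteria record presence and appearance, which can be satisfied while a harder requirement goes unmet. Content resembles the first moult, and shape the normal-looking cones. Repair would be overestimated, and every candidate judged against a faulty standard.

We could not. This add-back replenishes cholesterol, yet leaves the cholesterol-enriched domains of the rim missing and filterability impaired. Alongside the lipid assay, image live cells labelled with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C). Count domains per cell face and calculate the fraction at the rim. Credit a carrier with complete repletion only when content, count and rim fraction all regain untreated values.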